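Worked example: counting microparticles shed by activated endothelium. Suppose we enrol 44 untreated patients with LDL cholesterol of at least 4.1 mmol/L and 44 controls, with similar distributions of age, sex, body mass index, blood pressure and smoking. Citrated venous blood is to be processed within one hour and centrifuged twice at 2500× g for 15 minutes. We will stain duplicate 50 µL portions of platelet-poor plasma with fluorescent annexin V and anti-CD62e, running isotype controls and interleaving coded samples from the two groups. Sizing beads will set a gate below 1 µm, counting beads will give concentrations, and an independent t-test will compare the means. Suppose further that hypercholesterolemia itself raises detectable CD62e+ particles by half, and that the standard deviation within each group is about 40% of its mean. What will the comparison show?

Activated endothelial cells express E-selectin (CD62e) and shed membrane vesicles that carry it, many with exposed phosphatidylserine that binds annexin V. The two spins remove nearly all platelets, the size gate selects small events, and the counting beads convert double-positive events into particles per microlitre. A cytometer misses the smallest vesicles, but it does so in both groups alike.

Could an unadjusted t-test credit cholesterol with an effect of blood pressure or body mass index? Both can affect endothelial activation, but to create a difference between groups they must themselves differ between groups. Here their distributions are similar, as are those of age, sex and smoking. Any small remaining imbalance is very unlikely to produce or hide a 50% rise, so the simple comparison is adequate.

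Set the control mean to 1.0, with a standard deviation of 0.4. The patient mean is then 1.5, with a standard deviation of 0.6. The standard error of the difference is √(0.4²/44 + 0.6²/44), or about 0.11, giving an expected t of roughly 4.6. That is well above the value of about 2.0 needed at the two-sided 5% level, and power is roughly 99%.

The patients should therefore show about 1.5 times the control concentration of CD62e+ microparticles, typically with p below 0.001. Individual values will overlap considerably, but the group means will be clearly separated.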